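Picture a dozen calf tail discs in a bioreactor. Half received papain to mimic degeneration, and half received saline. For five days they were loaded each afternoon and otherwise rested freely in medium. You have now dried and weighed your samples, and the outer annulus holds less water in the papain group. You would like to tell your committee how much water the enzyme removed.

But which group moved? Control outer annulus can soak up medium and become wetter than it was in the animal. Beside it, papain tissue looks dry even at its native water content.

So randomly reserve discs from the same calves and measure them on dissection day. Subtract that baseline from each cultured group, calf by calf. A rise in the saline group means swelling, and only a fall in the papain group supports dehydration. Labs disagree about this swelling, so check fresh against saline discs in your own bioreactor.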